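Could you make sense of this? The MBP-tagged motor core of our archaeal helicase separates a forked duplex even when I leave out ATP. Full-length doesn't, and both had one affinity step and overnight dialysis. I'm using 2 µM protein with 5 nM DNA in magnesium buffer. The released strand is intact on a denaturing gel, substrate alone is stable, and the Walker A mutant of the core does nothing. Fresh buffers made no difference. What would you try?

My bet is ATP carried through with the core. At 2 µM protein, even 1% occupancy exceeds your DNA, bound nucleotide can survive overnight dialysis, and the Walker A mutant probably wouldn't retain it. Full-length may be autoinhibited or carry less, despite identical purification.

1. Compare both constructs' A260/A280. Clean protein gives about 0.6, while near 1 suggests nucleotide or nucleic acid.
2. Dialyse further, aiming for 0.6. If the ratio stays high, repurify with a 1 M salt and EDTA wash, heparin and gel filtration.
3. Assay original and cleaned core at equal concentrations, with and without ATP. Newly ATP-dependent unwinding supports carryover, while losing both activities suggests damage.
4. Absorbance is indirect, so boil some original protein and test the supernatant with luciferase. Or pretreat with hexokinase and glucose, or apyrase, alongside a mock, although tightly bound nucleotide may resist.
5. If activity survives cleanup, suspect melting through single-strand binding, with the mutant simply binding poorly. Compare their DNA binding and titrate down to 20 to 200 nM, where passive melting should fade.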